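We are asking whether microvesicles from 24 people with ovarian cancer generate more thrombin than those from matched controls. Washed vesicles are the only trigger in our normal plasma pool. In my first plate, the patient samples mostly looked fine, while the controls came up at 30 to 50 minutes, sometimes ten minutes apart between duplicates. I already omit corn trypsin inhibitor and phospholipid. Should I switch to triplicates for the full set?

Triplicates would only average more unreliable curves. Your controls are probably being held back by tissue factor pathway inhibitor (TFPI) in the pool. Starts that late repeat badly, and any curve that fails to finish loses its endogenous thrombin potential and has an overestimated peak.

Block TFPI for patients and controls alike. Give the plasma 15 minutes at 37°C with inhibitory anti-human TFPI antibodies, initially at 100 µg/mL, and adjust the dose using your slowest controls and blanks. Treat the calibrator plasma too. Each sample well takes 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. After 10 minutes of warming, add calcium and substrate and read for 90 minutes.

Check how your pool was drawn. To keep blanks quiet, use double-spun plasma from low-contact-activation tubes, such as Sarstedt Monovette 0.106 M citrate, with the first tube discarded. Evidence on tubes is thin, so let antibody-treated blanks decide.

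When blanks are flat, controls finish and duplicate peaks vary by roughly 5–10%, run the full set and rank by peak.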